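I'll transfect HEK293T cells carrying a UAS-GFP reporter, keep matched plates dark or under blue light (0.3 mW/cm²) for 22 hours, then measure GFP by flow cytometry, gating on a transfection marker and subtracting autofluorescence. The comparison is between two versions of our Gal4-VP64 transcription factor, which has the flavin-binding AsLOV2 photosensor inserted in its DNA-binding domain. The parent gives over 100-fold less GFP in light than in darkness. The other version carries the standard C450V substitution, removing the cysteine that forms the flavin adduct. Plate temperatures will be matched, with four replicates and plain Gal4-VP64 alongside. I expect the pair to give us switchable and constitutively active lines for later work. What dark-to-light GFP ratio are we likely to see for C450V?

If C450V makes the protein blind to light, the dark-to-light ratio will be about 1. That requires the cysteine adduct to be the only route from excited flavin to conformational change.

In the parent, adduct formation protonates flavin N5. This rearranges hydrogen bonding through a conserved glutamine and releases the terminal helices, disturbing the host DNA-binding domain. C450V prevents the adduct but retains both flavin and glutamine. Excited flavin can still accept an electron from nearby aromatic residues or cellular reductants and form the neutral semiquinone, which is also protonated at N5. The mutant therefore has a route to the same structural signal.

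The next question is whether the light is too weak to drive it. At 450 nm, 0.3 mW/cm² supplies about 7 × 10¹⁴ photons per cm² per second. With an absorption cross-section near 5 × 10⁻¹⁷ cm², each flavin is excited about every 30 seconds, or roughly 2,500 times in 22 hours. An illustrative photoreduction yield of 1% would convert each molecule about once an hour. If reoxidation takes tens of minutes or longer, a substantial fraction would be switched at any time, whereas reoxidation within seconds would leave little. Neither rate is known for this construct, but the cytoplasm is reducing, and the parent's 100-fold response shows tight coupling between sensor and output. Inefficient photochemistry therefore cannot be assumed to be negligible.

Other causes of reduced GFP are already covered. Matched temperatures address heating, while plain Gal4-VP64 would reveal GFP bleaching or general phototoxicity. A greater fall with C450V would point to the inserted domain.

C450V is thus likely to remain light-repressed, with a ratio above 1 and probably below the parent's, although findings on residual switching in this mutant vary between laboratories. Several-fold is the best rough expectation, and tenfold or more is plausible. The comparison should be run as designed, with plain Gal4-VP64 as the intended constitutive line unless C450V proves equally indifferent to light.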